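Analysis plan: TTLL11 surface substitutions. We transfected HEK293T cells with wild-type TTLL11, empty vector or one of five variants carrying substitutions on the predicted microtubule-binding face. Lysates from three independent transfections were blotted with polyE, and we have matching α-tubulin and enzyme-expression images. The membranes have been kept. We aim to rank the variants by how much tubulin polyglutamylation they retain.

These signals arise wherever polyE meets glutamate chains, including on an unidentified TTLL11 substrate running between α- and β-tubulin. It stays glutamylated when microtubule binding fails, so measuring the whole region, or the band just below α, could make defective variants look active. Empty-vector subtraction cannot remove this enzyme-dependent signal.

We will locate β with its own antibody, exclude the middle band and calculate R as β polyE divided by total tubulin. At comparable expression, variants will be ranked by (R_variant − R_empty)/(R_wild-type − R_empty). Because evidence for the middle band is qualitative, we will check for it and report it separately.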